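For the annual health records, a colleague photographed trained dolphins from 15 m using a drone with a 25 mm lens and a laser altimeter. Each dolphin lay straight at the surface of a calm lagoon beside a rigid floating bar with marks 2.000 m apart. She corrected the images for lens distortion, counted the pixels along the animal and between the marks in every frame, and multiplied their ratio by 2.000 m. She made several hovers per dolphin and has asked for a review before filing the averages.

The usual approach is to fly low for a sharp picture, and its flaw appears when the altimeter supplies the scale. Tilt and faulty readings over water can leave height uncertain by a few tenths of a metre, which at 15 m means roughly 2% or more in length. That would be a reason to climb.

Here, the scale comes from a bar beside the dolphin in the same frame. Both are at essentially the same distance from the camera, and the laser reading never enters the calculation. Altimeter error therefore cannot reach these lengths. Her low flight is appropriate, and going higher would make both sets of endpoints harder to mark.

She should finish the job in the ordinary way.

1. Confirm the spacing of the marks with a tape, because a mistake there would bias every length by the same proportion.

2. Keep frames taken straight down, with the bar floating level and both objects near the centre. This keeps their scales alike.

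3. Reject frames in which the dolphin is arched, has sunk or has an endpoint hidden by splash. The bar cannot correct those faults.

4. On the distortion-corrected images, mark the rostrum tip, the fluke notch and both bar marks. Repeat some markings without looking at the first attempt to check consistency.

5. Calculate length as 2.000 m × dolphin pixels / bar pixels, always using the bar in that same frame, since the drone drifts between exposures.

6. Average within each hover, then report the mean across hovers with its standard deviation and the number of hovers. Adjacent frames share a posture and should not count as independent measurements.

Provided the images pass these routine checks, she can file the averages and fly at 15 m again next year.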